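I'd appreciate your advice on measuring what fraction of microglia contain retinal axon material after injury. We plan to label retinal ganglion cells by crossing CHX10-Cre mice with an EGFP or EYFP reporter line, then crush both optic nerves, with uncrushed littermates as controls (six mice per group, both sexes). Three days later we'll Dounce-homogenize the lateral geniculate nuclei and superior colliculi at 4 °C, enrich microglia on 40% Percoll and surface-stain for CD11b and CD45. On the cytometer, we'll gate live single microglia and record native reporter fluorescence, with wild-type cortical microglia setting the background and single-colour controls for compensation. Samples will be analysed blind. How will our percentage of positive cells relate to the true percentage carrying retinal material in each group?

Your percentage will probably fall well below the true percentage wherever there is real engulfment. Controls should have little uptake and read near background, while the crush group may also read near background despite a real increase. You cannot assume that the same fraction is missed in both.

The main problem is that engulfed axon material enters phagolysosomes, at roughly pH 4.5 to 5. EGFP has a pKa near 6, and EYFP is more acid-sensitive still, so both lose most of their fluorescence there and are then degraded. Phagosomes acidify within minutes to tens of minutes, whereas uptake accumulates over three days. Native fluorescence will therefore mostly reveal very recent or unusually large meals. Neutral staining buffer may relieve some quenching, but it cannot restore digested protein, and the small remaining signal must compete with considerable microglial autofluorescence. Injury also increases lysosomal activity, which could make detection less efficient after crush.

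Some of the positives you do see may be false. Reactive microglia can be more autofluorescent than your cortical reference, and fluorescent debris can stick to cells during homogenization. These errors will not predictably cancel the losses, and neither blinding nor compensation corrects them.

I would switch to a label that tolerates lysosomes, such as an Alexa Fluor-conjugated anterograde tracer injected into the eyes a few days before the crush. A tdTomato reporter would also be an improvement, although eye injection better ensures a retinal origin. Set gates using unlabelled microglia from the same regions and injury condition, and estimate pickup during processing by homogenizing labelled tissue with distinguishable unlabelled tissue. Finally, confirm in sections that the label lies inside CD68-positive microglial compartments.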